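**When faint staining misleads**

A molecule can be plentiful yet invisible if its probe cannot reach it. In fly larvae fixed before staining, the surface protein Basigin goes undetected in skin, although nearby nerves stain brightly. Adding antibody before fixation reveals it. Fixation possibly hides the binding site, though the cause is unknown. Good staining in one population therefore cannot vouch for a blank in another.

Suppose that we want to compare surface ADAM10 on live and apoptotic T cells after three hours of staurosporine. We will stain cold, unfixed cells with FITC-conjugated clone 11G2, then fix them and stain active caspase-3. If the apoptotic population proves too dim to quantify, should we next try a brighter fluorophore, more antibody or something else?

Again, one probe is being trusted across two settings, and poorer access in either would pass for scarcity. The live cells correspond to the bright nerves, and the apoptotic cells to the skin, so we risk declaring ADAM10 gone without evidence. The fly remedy will not transfer, since our antibody already precedes fixation. Here the probable obstacle is phosphatidylserine, which emerges during apoptosis and may hold the epitope against the membrane.

Clone 11G2 barely stains these cells even while ADAM10-dependent shedding climbs, and cannot compare abundance unaided. Neither brightness nor titration corrects for a hidden site. Try an antibody to a different extracellular epitope, checked against surface biotinylation and knockout cells, and run 11G2 beside it. Infer surface loss only as far as the validated reagent also declines.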